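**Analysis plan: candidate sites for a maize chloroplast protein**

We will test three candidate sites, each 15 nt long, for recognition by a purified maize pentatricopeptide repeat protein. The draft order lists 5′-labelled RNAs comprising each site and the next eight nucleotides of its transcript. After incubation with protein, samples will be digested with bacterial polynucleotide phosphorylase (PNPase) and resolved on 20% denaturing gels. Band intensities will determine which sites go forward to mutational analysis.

**Substrates.** Each candidate will also be made as an otherwise identical RNA ending 0–1 nt after the site. The draft substrates alone could mislead us, because PNPase can degrade a short, tailed site that a protein does bind. Laboratories differ in their results on this, so we will digest both versions together with our protein.

**Outcome.** Survival will be the full-length signal with protein and PNPase, divided by that with protein alone. This reference allows for nucleases in the preparation. We will also record protein-dependent fragments.

**Controls.** One reaction will substitute an equal mass of BSA, and another will use nonbinding RNA. If RNA survives in either, we will adjust the assay before scoring candidates.

**Decisions.** Where only the trimmed RNA survives, we will use it for mutational analysis. Where the tailed RNA survives or yields a protein-dependent fragment, we will retain it. Where neither is protected, the candidate will go to a gel shift before any rejection. If it binds, we will try a longer site, less PNPase or yeast Dis3.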